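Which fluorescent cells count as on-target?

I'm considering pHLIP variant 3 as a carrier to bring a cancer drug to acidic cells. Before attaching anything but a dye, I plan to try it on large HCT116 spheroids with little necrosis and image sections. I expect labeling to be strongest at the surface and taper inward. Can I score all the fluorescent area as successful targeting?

No, that would count the rim, where labeling is nonspecific. Also expect a different shape: moderate signal in the first 50 µm, a drop at 50-100 µm, then a much brighter core.

Incubate with 2 µM peptide for 24 hours, and treat separate spheroids the same way with non-inserting K-pHLIP. This control gives a similar rim but leaves the center dark. Image equatorial sections at fixed gain and exposure, and plot both signals against depth. Score only the regions labeled by pHLIP and not by K-pHLIP as acid-targeted.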